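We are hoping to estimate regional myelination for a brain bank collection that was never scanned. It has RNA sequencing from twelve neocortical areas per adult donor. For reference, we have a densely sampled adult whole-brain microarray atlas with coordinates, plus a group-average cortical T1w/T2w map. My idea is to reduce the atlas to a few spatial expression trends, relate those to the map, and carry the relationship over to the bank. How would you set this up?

Your estimates depend on the gene weights, so learn those from the entire atlas. Matching the bank by keeping only neocortex seems natural, but cortex varies comparatively little. Subcortex, brainstem and cerebellum supply positional contrasts that can yield gradients better suited to explaining cortical myelination.

1. Keep the genes shared by both datasets. Remove donor effects across all structures at once, since separate normalization erases those contrasts.
2. Fit partial least squares from centered expression X to standardized (|x|, y, z). Cross-validate with donors held out, anticipating around three components.
3. Refit on everything and calculate T = XR, where R is the fitted rotation.
4. Now take the cortical scores, interpolate and parcellate them, and fit T1w/T2w = b₀ + b₁T₁ + b₂T₂ + b₃T₃.
5. Put bank expression on the scale of matching atlas regions, then apply the same centering, rotation and coefficients.

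Check regional score agreement between datasets, especially for the less reproducible third gradient. The whole-brain advantage is known from just one atlas, so compare against cortex-only and coordinates-only models. Treat the output as a regional pattern, since individual differences remain unvalidated.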